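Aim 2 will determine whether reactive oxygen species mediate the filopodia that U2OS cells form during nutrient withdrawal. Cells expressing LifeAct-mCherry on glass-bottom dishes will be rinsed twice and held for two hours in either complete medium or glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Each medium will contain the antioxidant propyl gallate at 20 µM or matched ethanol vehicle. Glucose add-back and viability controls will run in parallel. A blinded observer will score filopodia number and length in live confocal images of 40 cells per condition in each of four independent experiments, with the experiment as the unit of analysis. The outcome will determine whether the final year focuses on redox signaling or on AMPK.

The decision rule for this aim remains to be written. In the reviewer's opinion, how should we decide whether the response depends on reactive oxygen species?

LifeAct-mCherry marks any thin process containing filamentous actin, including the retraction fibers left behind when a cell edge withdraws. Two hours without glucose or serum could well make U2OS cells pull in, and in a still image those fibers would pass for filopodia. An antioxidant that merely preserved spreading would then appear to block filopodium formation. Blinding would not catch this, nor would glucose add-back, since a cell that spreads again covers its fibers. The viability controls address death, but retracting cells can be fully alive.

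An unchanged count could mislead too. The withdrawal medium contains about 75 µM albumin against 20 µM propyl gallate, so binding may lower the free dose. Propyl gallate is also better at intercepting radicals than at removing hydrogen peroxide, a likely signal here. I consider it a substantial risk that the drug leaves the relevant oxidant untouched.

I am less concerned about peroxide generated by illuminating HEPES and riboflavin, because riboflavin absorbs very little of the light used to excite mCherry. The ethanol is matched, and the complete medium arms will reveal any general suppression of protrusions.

Before writing a rule, I would ask what becomes of the radicals that the drug intercepts. Reducing or dismutating superoxide produces hydrogen peroxide. If starved cells release superoxide and respond to peroxide, propyl gallate could supply more of the signal. An unchanged or increased count would then be fully compatible with dependence on reactive oxygen species.

The deciding comparison should therefore be starvation with and without catalase in the medium, since that enzyme removes peroxide itself. Add it to the starved propyl gallate arm as well, and give fed cells a nontoxic dose of peroxide to see whether that reproduces the response. Short movies will keep retraction fibers out of the counts, and the catalase dose should be shown to block the added peroxide.

Choose redox signaling if catalase reproducibly removes at least half of the induced increase and peroxide mimics withdrawal. Any rise with propyl gallate that catalase cancels would strengthen the case. Favor AMPK if neither catalase nor peroxide has an effect, recognizing that an enzyme outside the cells cannot exclude every oxidant within them.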